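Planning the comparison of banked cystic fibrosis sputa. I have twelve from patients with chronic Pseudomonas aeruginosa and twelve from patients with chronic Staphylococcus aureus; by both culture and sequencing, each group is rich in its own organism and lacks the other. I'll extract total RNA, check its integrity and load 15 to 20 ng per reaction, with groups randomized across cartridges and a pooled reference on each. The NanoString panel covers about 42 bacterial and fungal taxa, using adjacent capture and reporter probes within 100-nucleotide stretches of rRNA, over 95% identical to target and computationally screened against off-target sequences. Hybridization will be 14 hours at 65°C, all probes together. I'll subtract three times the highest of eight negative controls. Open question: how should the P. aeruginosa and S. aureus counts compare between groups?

Let's start by counting molecules. If all 20 ng were bacterial RNA, we would have roughly six billion copies of each large rRNA. Sputum RNA is usually mostly human, so if our pathogen supplies 0.1 to 10%, we have about six million to six hundred million targets. Each reporter, at tens of picomolar in about 30 µl, supplies a few hundred million molecules. Most samples should therefore leave probe in excess, while the richest could run short or crowd the imaging surface. That would compress the highest counts, but they would still be very high. We can spot crowding from the binding density and rerun those samples diluted.

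Next we should ask whether conserved rRNA lets one organism light up the other's probes. A count needs both adjacent probes bound to the same molecule at 65°C, and the sequences were screened for off-target matches. Pseudomonas and Staphylococcus belong to different phyla, with very different variable regions. To erase our contrast, cross-binding would have to approach the efficiency of a true match. Even a rough allowance of 0.1 to 1% would leave a hundredfold to thousandfold separation. It could leave small residual counts, since the negative controls don't measure cross-binding, but close relatives such as other staphylococci are the likelier source of those.

Finally, S. aureus is harder to lyse. Recovering only a fifth of its RNA would distort comparisons between species, but it would affect both groups alike and still leave abundant signal from the positive sputa.

We should therefore see a clear reciprocal pattern. P. aeruginosa counts will be high in the Pseudomonas group and at or near background in the Staphylococcus group, with S. aureus counts doing the reverse. The differences will probably span orders of magnitude, with considerable spread among positive patients. We can run the comparison as planned.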